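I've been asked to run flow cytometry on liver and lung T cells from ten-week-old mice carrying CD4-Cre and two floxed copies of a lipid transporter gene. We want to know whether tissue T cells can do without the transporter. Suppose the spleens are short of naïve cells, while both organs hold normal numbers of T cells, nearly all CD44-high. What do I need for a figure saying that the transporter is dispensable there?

I need the genotype of the cells I'm counting. When a CD4-Cre knockout loses naïve cells, cells that escaped deletion can fill the CD44-high compartment, in CD4 and CD8 lineages alike, even in young animals. Normal counts could therefore hide a heavy loss of mutants. How far this extends into nonlymphoid organs is unsettled, so I should test the liver and lung cells themselves.

From ten-week-old mice, I'll sort naïve, CD62L−CD44+ and CD62L+CD44+ cells of each lineage from spleen, and whichever of those subsets the two organs yield. Each gets a genomic PCR that distinguishes the floxed allele from the deleted one. Good deletion in naïve splenocytes cannot vouch for any other tube.

If the tissue cells are fully deleted, I can interpret their numbers normally. If they are mixed, I'll quantify the undeleted share and subtract it from the counts. If undeleted cells have taken over, the figure will report escape and say that transporter-deficient cells fail to persist or compete.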